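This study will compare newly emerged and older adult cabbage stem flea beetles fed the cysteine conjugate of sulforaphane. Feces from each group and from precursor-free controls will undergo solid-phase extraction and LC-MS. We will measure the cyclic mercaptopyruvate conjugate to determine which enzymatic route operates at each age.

This hydroxy product cannot establish transamination, because an unknown share of a nitrogen-retaining 4-amino analogue converts to it during cleanup. We will first screen crude extracts and controls for both negative ions, m/z 296.009 and 295.025. If the lighter one appears, we will trace its nitrogen with [¹³C₃,¹⁵N]cysteine conjugate, separating the two labeled products at m/z 299 by retention time. Hydroxy amounts will be reported as possibly including converted analogue. We will assign a route at either age only after enzyme assays distinguish transamination from amino-group oxidation.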